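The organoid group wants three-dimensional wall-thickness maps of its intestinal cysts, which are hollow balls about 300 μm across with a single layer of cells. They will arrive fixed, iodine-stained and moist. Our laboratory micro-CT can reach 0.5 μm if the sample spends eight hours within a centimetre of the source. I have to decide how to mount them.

To get this magnification, I must park a barely self-supporting object next to running hardware for a working day. Anything so placed can absorb radiated heat, and a pliable thing may respond by slowly changing shape. The reconstruction then merges views that disagree, however firmly the holder is fixed.

That is the probable explanation for softened edges and collapsed membranes in early chick hearts. A cyst has a similarly thin wall around a cavity, so I suspect that it could smear too, making the wall seem thicker and the lumen smaller. I don't know that for organoids, and the chick evidence is itself qualitative.

I'll embed them in just-melted cocoa butter in a plastic straw about 4 mm wide, for support and to prevent drying. I wouldn't have guessed it of a crystalline material, but it gives an even background at this resolution, at least without strong phase contrast. When it has set, I'll jacket the straw with a few layers of reflective Mylar to keep radiant heat off the cysts. The jacket must fit snugly, be fastened out of view and clear the source all the way round. After equilibration, an expendable cyst gets one scan with the jacket and a later one without. Crisper, rounder walls in the first would support jacketing the whole batch.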